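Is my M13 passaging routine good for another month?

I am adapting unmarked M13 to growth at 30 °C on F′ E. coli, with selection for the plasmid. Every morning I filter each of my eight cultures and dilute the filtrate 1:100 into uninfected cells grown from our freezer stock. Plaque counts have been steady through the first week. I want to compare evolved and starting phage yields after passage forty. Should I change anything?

Keep transferring filtrate into fresh cells exactly as you do now. That step gives the phage new susceptible hosts at every passage, which is what your experiment needs.

M13 does tend to disappear under a similar routine, in which the infected culture itself is diluted day after day with no new hosts. Output falls in established infections, and phage-free daughters probably accumulate. Selecting for F′ retains the receptor plasmid without ensuring that the phage stays. People using that design can add about 1% uninfected ancestor at each transfer to maintain it.

Your filter removes yesterday's bacteria, however, and your entire host population comes from the freezer. Your phage never depends on inheritance through a long line of infected cells, so an extra supplement would accomplish nothing.

Carry on with your plaque counts, run a phage-free culture to catch cross-contamination, and archive samples as usual. After passage forty, infect matched ancestral cultures with equal titers of evolved or starting phage, incubate them at 30 °C for the same time, and compare yields across replicates.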